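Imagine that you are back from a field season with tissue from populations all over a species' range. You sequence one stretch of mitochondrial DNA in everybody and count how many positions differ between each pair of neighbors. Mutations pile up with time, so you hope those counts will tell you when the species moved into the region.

Now picture those counts as a histogram with two hills beyond zero. The standard spatial expansion model can draw only one. It generally climbs the bigger hill, reports that as τ, and may still pass its test. Next door, the other hill happens to be bigger, and the same past gets another date.

So look at every population's plot. Pool those without major barriers between them, and check that the same hills keep appearing locally. If two do, simulate one expansion and two before interpreting τ. Even a match needs nuclear confirmation, because reunited lineages make hills too.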